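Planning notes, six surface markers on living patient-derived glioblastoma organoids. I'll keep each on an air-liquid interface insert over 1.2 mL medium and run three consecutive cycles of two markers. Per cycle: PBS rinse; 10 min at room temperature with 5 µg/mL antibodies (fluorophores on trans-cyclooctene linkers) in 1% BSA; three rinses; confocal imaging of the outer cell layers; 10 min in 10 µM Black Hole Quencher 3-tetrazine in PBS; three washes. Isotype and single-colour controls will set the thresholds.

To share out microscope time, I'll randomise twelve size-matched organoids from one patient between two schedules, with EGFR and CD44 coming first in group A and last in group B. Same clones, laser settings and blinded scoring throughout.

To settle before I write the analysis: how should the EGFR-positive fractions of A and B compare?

The fractions should be about equal, since these are randomised organoids from one patient, stained with the same clone and scored the same way.

The difference is that B goes through two rounds of staining, imaging and quenching before EGFR is read. Could that stress or kill enough cells to shift the result? It would have to strip outer cells, make them leaky or move surface EGFR across the threshold. Each round involves only 20 min of incubations plus rinses and imaging, so B is read roughly an hour or two later. Brief PBS and BSA exposure at room temperature is routine for live cells. The tetrazine reacts selectively with the linker, and 10 µM for 10 min is a mild exposure, with no fixation, bleaching or harsh stripping. That interval also allows little change in EGFR expression, and the earlier antibodies target other proteins.

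I'll therefore expect matching EGFR-positive fractions in the imaged outer layers, within organoid-to-organoid scatter. I'll report the A–B difference with its confidence interval, using six organoids per group as the replicates.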